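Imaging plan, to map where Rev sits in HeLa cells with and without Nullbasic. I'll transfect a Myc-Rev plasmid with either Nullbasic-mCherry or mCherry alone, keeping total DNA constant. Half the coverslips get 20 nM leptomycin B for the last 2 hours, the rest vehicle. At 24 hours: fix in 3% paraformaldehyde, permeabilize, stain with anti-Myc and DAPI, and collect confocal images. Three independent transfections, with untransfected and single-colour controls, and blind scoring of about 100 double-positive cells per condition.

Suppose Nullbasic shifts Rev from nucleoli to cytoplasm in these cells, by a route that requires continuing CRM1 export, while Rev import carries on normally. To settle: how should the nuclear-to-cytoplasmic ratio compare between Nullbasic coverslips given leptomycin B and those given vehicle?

I start with the fluxes. Rev keeps entering the nucleus, and its cytoplasmic accumulation depends on continuing CRM1 export. Leptomycin B inactivates CRM1 covalently, so import should then drain the cytoplasmic pool.

Could the exposure be too short? Rev would have to take hours to re-enter, whereas it normally shuttles in minutes, and import is intact here. Two hours at 20 nM should be ample.

I also wonder whether Myc-Rev, expressed without viral RNA or other viral proteins, behaves like native Rev. That could limit extrapolation to infection, but Rev carries its own import and export signals and needs no viral partners to shuttle. The relocation is already assumed for these cells, and both groups contain the same construct, so this cannot plausibly reverse the comparison.

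I therefore expect a clearly higher nuclear-to-cytoplasmic Rev ratio on Nullbasic coverslips given leptomycin B than on those given vehicle, approaching the ratio in the mCherry controls. Those controls should change less because their Rev is already mostly nuclear. I would measure the whole nucleus, including nucleoli, and score nucleolar enrichment separately, since returning to the nucleus does not guarantee full nucleolar recovery.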